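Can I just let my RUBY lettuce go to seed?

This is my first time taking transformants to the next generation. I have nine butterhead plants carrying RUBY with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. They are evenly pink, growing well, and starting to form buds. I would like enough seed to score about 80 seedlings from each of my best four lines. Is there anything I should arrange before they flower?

Best answer: Most people would simply let them self, and for your plants that is right. Extra work is needed when the lettuce ubiquitin promoter drives RUBY and turns plants uniformly deep red. Despite looking healthy, those may give only 0–50 selfed seeds, apparently through male sterility, so they need wild-type pollen from the first flower. You have the weaker Arabidopsis cassette, and its pink plants usually set seed unaided. Bag them, harvest each separately, and count the filled seed before sowing. Score both pink and red seedlings as carriers.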